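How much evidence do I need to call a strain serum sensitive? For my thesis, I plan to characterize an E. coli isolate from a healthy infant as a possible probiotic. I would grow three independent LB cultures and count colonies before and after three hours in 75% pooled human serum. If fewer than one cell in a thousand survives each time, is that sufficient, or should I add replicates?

Best answer: Spend the effort on a second growth medium. More LB replicates would only sharpen a result that may not hold for cells grown another way. The probiotic Nissle 1917 is highly susceptible after LB, but after M9 glucose it expands dozens of times over in serum within your three hours. Uncultured Nissle from the droppings of mono-colonized mice survives serum as well. The effect varies by strain, so your isolate needs its own test.

Pair each LB culture with one in M9 containing 0.5% glucose and 1 mM thiamine, and give both 24 hours on a shaker at 37 °C. Prepare PBS-washed suspensions of 2 × 10⁷ cells/mL, use 25 µL per 75 µL of serum, and leave the mixtures stationary at 37 °C between counts. Carry Nissle through both media too, and recheck your serum activity, inoculum and medium if its outcome doesn't flip.

If your isolate dies both ways, report it as sensitive after growth in those two media. If the M9 cells survive, write "potentially serum resistant" in your thesis, however few LB cells remain.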